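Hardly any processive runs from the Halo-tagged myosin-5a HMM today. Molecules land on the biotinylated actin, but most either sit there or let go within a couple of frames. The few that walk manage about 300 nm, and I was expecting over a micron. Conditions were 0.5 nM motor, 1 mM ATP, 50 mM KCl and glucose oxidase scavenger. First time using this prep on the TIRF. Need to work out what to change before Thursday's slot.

First I'd add about 5 µM free calmodulin to both the dilution and imaging buffers, with 1 mM EGTA. There's none in my listed conditions, and at 0.5 nM motor it can dissociate from the IQs, leaving floppy levers that can't coordinate stepping. I'll also dilute just before loading, into buffer containing 1 mg/ml BSA.

Dead heads are my next suspect, especially for the molecules that just sit. To remove them, I'll mix the stock with a small excess of F-actin and 2 mM MgATP in about 150 mM KCl, spin at 100,000 g for 20 minutes and keep the supernatant. Fresh ATP and 4 to 5 mM MgCl2 will cover a nucleotide problem. If spots also stick away from filaments, I need better blocking with casein or PEG.

Imaging could be shortening the runs too. At roughly 400 nm/s, a micron takes 2.5 seconds, so the dye needs to last several times longer. I can check bleaching times on stuck spots in today's movies and lower the laser power if necessary. The scavenger should be fresh, with chambers replaced every 15 to 20 minutes, because glucose oxidase acidifies the buffer.

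Since this prep is untested, it may also contain single-headed molecules. Before Thursday I'll run a gel for clipped heavy chain and calmodulin content, and check for dimers by mass photometry or gel filtration. Two-step bleaching would support dimers, although single steps could just mean incomplete Halo labeling.

On Thursday I'll compare the original conditions, added calmodulin, and cleaned motor plus calmodulin, scoring moving fraction and run length. A fourth chamber with calmodulin, 25 mM KCl and 10 µM ATP should make any competent dimers easy to follow, using slower frames to limit bleaching. If even that fails while a borrowed, proven motor walks on the same actin, I'll remake the prep with more calmodulin coexpressed and keep only the dimer peak.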